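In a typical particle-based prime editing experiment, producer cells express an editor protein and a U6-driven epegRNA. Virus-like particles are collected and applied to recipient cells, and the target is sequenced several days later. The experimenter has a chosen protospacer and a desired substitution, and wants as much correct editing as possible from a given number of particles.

Let D be particle dose, L the guide-loaded editors per particle, and p the effectiveness of each before it decays. At low doses, editing E is approximately proportional to D × L × p.

Prepending G to a spacer is meant to aid transcription. However, recipients get only what was packaged, and the overhang probably reduces L by weakening epegRNA loading. It may also reduce p by slowing nicking. With no fresh synthesis, these losses multiply, reaching roughly three- to fivefold at some targets.

It follows that the spacer should stay at 20 nucleotides. Use the native bases immediately upstream of the PAM, even with an initial T, or substitute G at position one. Exclude any additional G from cloning.

At equal D, the ratio of E between designs estimates their ratio of L × p. Saturation hides this difference, so titrate parallel preparations of both short designs and the extended one in replicate. After about three days, calculate E as indel-free correct reads over all aligned reads. This check matters because evidence is sparse and the best design depends on sequence.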